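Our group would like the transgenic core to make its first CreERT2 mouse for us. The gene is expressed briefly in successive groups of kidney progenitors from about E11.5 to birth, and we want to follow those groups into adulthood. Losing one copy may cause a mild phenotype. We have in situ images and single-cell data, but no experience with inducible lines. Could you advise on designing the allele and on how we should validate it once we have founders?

I'd knock P2A-CreERT2 into the endogenous gene immediately before its stop codon. This should reproduce the brief expression while preserving the coding sequence, which matters if losing one copy affects the kidney. Keep the native 3′ UTR and choose a terminal exon shared by the kidney isoforms. P2A leaves a short tail on your protein, so if its C terminus is critical, use an IRES and accept lower CreERT2 expression. A BAC transgenic is the fallback if the locus tolerates neither.

Ask the core for CRISPR targeting in C57BL/6 zygotes. Founders are often mosaic, so breed two or three separately and validate their offspring by sequencing across the insert and beyond both homology arms, with a copy number assay for extra integrations. Backcross twice, then compare target gene expression, kidney weight and histology with wild-type littermates. Allow about a year to reach a validated line.

Next, cross carrier males to Ai14 females and confirm by double in situ that Cre matches your gene at early, middle and late stages. Compare its level too, by staining those stages together for the oestrogen receptor domain and imaging them identically. A group with less CreERT2 may label poorly and seem to contribute less than it does. Give one tamoxifen gavage at E12.5, comparing 25, 50 and 75 mg/kg, and collect at 24 and 48 hours to see which cells are labelled first. Include oil-only carriers, some aged to adulthood, to measure leak, and treated Cre-negative littermates to separate tamoxifen effects from Cre toxicity.

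The decisive test is whether pulses at, say, E11.5, E14.5 and E17.5 mark distinct groups. After a few days, labelled cells should have left the expression domain and been replaced by unlabelled ones. Persistent label in self-renewing cells, such as Six2-positive cap mesenchyme, means later groups will inherit it, so check your single-cell data for expression there before ordering. Tamoxifen acts for a day or two, so a pulse may favour the next group if that one expresses more Cre within the window. If groups overlap, use 4-hydroxytamoxifen for a tighter window, or dose successive litters later and identify earlier groups by which descendants lose label first.

For adult tracing, arrange foster mothers and approval for caesarean delivery in advance, because tamoxifen often disrupts birth.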